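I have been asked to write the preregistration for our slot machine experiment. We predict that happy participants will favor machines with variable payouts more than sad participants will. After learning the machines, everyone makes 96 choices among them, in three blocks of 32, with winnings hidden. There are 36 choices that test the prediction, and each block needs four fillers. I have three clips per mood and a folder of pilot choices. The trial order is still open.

The natural plan is to play a clip before each block and give each block 12 critical trials. But clips can keep shifting ratings while their effect on choices shrinks, so I could lose a third to a half of my effect.

First, and most importantly, I will put 28 critical trials and the four fillers in block one. The remaining eight will open block two. Secondary trials follow, and I expect them to understate mood effects.

Second, I will cost the schedules with R = Σ w_b × λ^(b−1), where w_b is block b's share of critical trials and λ is the fraction of the effect retained per block. Sample size scales roughly as 1/R². At λ = 0.45, equal thirds give R = 0.55, about tripling recruitment, whereas my schedule gives 0.88, adding about 30%. Even at λ = 0.7, equal thirds nearly double it.

Third, I will check whether the eight later trials remove enough noise to justify the dilution. Using the pilot, I will pick the schedule that maximizes R/√(τ² + p(1−p)/n). Here n counts critical trials, p is the average choice proportion, and τ² is the variance of true choice proportions within groups.

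Fourth, I will preregister the first-block group contrast as primary. If the later eight stay, I will counterbalance items across blocks and fit a mixed-effects logistic regression with group, block and their interaction. Coding block one as zero makes the group coefficient the initial effect. In our computational model, I will multiply the mood effect by λ^(b−1) and compare the fit against λ = 1.

Fifth, I will plot group differences in choices by block and by position within blocks, since ratings cannot demonstrate persistence.

These planning values rest on little evidence, and the cause of the decline is unknown. I would pilot any longer block, and spread the trials out if pilot effects were stable or we wanted the time course. Showing winnings would also mean reconsidering, because effects could accumulate through learning.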